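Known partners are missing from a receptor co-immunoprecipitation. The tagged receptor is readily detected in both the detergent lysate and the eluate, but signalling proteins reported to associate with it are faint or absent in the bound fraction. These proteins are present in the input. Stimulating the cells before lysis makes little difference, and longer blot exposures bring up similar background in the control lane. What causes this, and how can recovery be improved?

Most likely the complexes are dissociating during lysis and washing. Signalling partners often bind weakly and briefly, so even stimulated complexes can disappear before elution. The likely causes, in order, are these:

- The interaction is too transient. Crosslink intact cells with 0.5 to 2 mM DSP in PBS for 30 minutes at room temperature, quench with 20 to 50 mM Tris, and cleave with reducing sample buffer after capture.
- The conditions are too harsh. Replace RIPA or Triton with 0.5 to 1% DDM or LMNG, adding 0.1% cholesteryl hemisuccinate for a GPCR. Capture for one to two hours at 4°C and wash three times quickly in dilute detergent.
- The active state is lost. Try 2, 5 and 15 minutes of stimulation, and keep agonist and phosphatase inhibitors in the buffers. For G proteins, apyrase removes the nucleotides that release them.
- The tag or capture antibody obstructs binding. On some GPCRs, a bulky C-terminal tag can hinder G protein coupling even though antagonist binding is normal. Compare full agonist concentration-response curves with untagged receptor at similar expression. If potency has dropped, try a smaller tag or move it to the N terminus, provided that end isn't cleaved or needed for ligand binding.

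To distinguish these, compare current and mild lysis, each with and without DSP, using stimulated cells and a matched control lacking the tag. Rescue by DSP alone suggests a labile complex, while rescue by mild lysis implicates the buffer.

If neither helps, use BRET or NanoBiT for named partners, or proximity labelling for a broader survey, since neither requires complexes to survive extraction.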